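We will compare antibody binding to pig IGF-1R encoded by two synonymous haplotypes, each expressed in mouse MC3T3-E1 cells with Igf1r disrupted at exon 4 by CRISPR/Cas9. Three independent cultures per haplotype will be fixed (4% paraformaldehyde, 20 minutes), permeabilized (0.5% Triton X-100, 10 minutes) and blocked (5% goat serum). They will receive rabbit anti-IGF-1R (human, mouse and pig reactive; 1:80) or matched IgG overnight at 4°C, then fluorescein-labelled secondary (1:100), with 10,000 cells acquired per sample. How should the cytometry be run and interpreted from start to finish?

Wash and acquire all samples in one session at fixed settings, using 488 nm excitation and a roughly 530 nm filter. Gate cells by scatter, select singlets and collect 10,000. Subtract each culture's IgG median fluorescence from its anti-IGF-1R median.

The antibody also recognizes mouse receptor, and IgG will not reveal binding to host proteins. However, exon 4 disruption should leave little mouse receptor, and both haplotypes share that host. Any residual binding should add similarly to both, slightly compressing a fold difference without creating or reversing one.

Overlay the histograms, then compare the three corrected medians per haplotype, reporting the difference and its confidence interval with cultures as the replicates. Triton exposes internal receptor, so the signal covers both surface and intracellular pools.

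Consistently higher fluorescence means that those cells contain more antibody-accessible pig IGF-1R. Since the amino acid sequences match, greater abundance is the simplest reading, and staining alone does not establish altered folding. Similar medians mean no detectable binding difference.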